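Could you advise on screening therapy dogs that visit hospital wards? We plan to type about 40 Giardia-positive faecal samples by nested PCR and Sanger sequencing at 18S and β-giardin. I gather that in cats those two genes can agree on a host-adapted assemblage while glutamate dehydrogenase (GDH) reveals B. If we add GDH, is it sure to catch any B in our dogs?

No. What you heard about cats is right: samples with clean F at both of your loci can give B at GDH, most likely through differences in which assemblages each assay amplifies best. In dogs, however, GDH nearly always fails and adds little, and 18S supplies most of the B that the panel detects. Those yields belong to one set of protocols, so check how your own primers behave.

I would proceed as follows.

1. Put your greatest care into 18S and run it first. Expect roughly nine in ten samples to amplify if they are positive for both cysts and coproantigen.

2. Run β-giardin and GDH on everything, including dogs whose first two sequences both say C or D. Your question is zoonotic carriage, and β-giardin is weak reassurance. It can miss around three-quarters of A and B, often by producing no sequence.

3. Fix a scoring rule. One workable option is to credit a dog with every assemblage that any locus shows. Repeat discordant samples with blanks to check for contamination.

4. Find out what a negative is worth before paying for deep sequencing. Give each assay pure B DNA, and B blended with C or D at a range of ratios and dilutions in faecal extract. Include replicates and blanks. If B comes back reliably, you can report "no B detected" down to the ratio you tested.

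5. If B vanishes every time, a different assay is worth a try. If it comes and goes, extra replicates may help. Leave zoonotic status undetermined in the meantime.

6. State which loci produced sequence for each dog, and treat failed reactions as missing information.

Add GDH, then, but give the hospital your A and B frequency as a lower limit, and do not certify any dog as free of them.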